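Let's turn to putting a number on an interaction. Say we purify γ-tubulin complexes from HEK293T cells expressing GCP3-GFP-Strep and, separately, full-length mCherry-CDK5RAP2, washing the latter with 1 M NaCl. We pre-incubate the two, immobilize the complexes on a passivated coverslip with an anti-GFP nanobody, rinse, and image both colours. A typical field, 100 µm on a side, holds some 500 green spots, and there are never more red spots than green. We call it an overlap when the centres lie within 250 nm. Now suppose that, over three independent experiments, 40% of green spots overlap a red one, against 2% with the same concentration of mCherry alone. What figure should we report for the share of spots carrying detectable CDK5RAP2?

Following CDK5RAP2 from tube to coverslip, I can see it binding a complex, sticking elsewhere or washing away. Could protein stuck to the coating mimic binding? mCherry alone wouldn't reveal that, since CDK5RAP2 may be stickier, but the spot counts set a limit. At most 500 red spots in 10,000 µm² gives 0.05 per µm², and a 250 nm radius encloses about 0.2 µm². Chance overlap is therefore about 1% at most, and explaining 40% would take some fifty times more red spots.

Could it ride on the GFP tag instead? That would require an unexpected interaction strong enough to survive rinsing, whereas CDK5RAP2 has an established binding motif for γ-tubulin complexes. A GFP-Strep-only surface would test this, but I think it unlikely.

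Some bound protein will leave during the rinse, and some mCherry will be dark. Those losses could make true occupancy higher, but they don't alter the share with a detectable signal.

I would report that about 40% of GCP3-GFP spots carry detectable CDK5RAP2, alongside 2% for mCherry alone. Subtracting that background gives 38–39%, which changes nothing of substance.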